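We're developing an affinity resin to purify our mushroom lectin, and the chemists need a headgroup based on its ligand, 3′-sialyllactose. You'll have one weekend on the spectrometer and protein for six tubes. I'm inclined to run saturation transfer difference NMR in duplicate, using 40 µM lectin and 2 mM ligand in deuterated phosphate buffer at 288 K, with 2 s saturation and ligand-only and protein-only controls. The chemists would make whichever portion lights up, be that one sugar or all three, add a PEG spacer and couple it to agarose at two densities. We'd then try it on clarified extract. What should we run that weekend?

The chemists need the smallest piece that still binds, whereas saturation transfer tells me which protons sit near the protein while the whole trisaccharide is bound. Those could be different answers. The sialic acid acetyl group might dominate the spectrum while galactose supplies essential hydrogen bonds through hydroxyls I can't see in deuterated buffer. I don't know that this lectin behaves that way, but if it does, we could synthesize the bright sugar and get a resin that captures nothing. Two coupling densities wouldn't reliably rescue it.

Direct irradiation of ligand and protein background worry me less, because my controls cover both. Fiftyfold ligand excess suits the weak, rapidly exchanging binding typical of lectins. Relaxation differences could skew intensities at 2 s, but a buildup series would only refine the contact map without showing that a fragment binds alone. My spare tubes are better spent testing fragments I can buy. Free sialic acid would mislead, since it is mostly the beta anomer, so I need the alpha methyl glycoside.

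I'll keep my conditions and use two tubes for 3′-sialyllactose, one for protein alone, and one each for methyl α-sialoside, lactose and methyl β-galactoside at 2 mM, with ligand-only controls that cost no protein. After recording each fragment, I'll add 2 mM 3′-sialyllactose to that tube and record again, following resolved signals from both ligands. A fragment qualifies only if it shows transfer alone, loses some on that addition, and substantially lowers the trisaccharide's signal relative to the duplicates, indicating comparable binding at the same site. If none clearly does, the chemists get the whole trisaccharide, with the PEG spacer at the glucose reducing end.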